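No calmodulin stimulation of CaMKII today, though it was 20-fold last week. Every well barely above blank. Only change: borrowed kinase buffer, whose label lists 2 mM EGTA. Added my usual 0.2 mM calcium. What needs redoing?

Redo today's whole plate with the calcium corrected. The 2 mM EGTA bound nearly all of your 0.2 mM calcium, leaving free calcium in the nanomolar range, too low for calmodulin to activate CaMKII. There is no reason to replace your proteins.

Either fix will work:

- Ideally, remake last week's buffer and add your usual 0.2 mM calcium, which keeps the runs comparable.
- If you must use the borrowed buffer, bring total calcium to 2.2 mM, leaving about 0.2 mM free. Check whether the label describes a concentrate, since you want 0.2 mM above the final EGTA concentration. Recheck the pH before adding protein, because EGTA releases protons as it binds calcium.

Remake any master mixes and working dilutions prepared in the borrowed buffer. Before committing a full plate, run duplicate wells with calcium plus calmodulin, calcium alone and no enzyme. Once you see roughly 20-fold stimulation again, go ahead.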